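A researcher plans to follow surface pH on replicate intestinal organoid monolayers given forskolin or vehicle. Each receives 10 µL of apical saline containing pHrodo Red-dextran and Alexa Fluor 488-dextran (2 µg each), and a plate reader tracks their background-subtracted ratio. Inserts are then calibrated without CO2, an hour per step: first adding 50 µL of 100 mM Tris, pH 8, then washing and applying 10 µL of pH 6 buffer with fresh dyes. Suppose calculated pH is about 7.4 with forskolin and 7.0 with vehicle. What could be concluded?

I start with the signal. pHrodo Red dims as pH rises, while Alexa Fluor 488 is nearly insensitive over this range, so a higher calculated pH means a lower red-to-green ratio. Forskolin also drives fluid secretion, and I wonder whether dilution could mimic that. Both dextrans dilute together, however, and the layer is too thin for much inner filtering, so the background-subtracted ratio should largely cancel volume changes. The same applies to the sixfold dilution when Tris is added.

Do the calibration solutions hold their stated pH? The Tris supplies 5 µmol of buffer against roughly 0.25 µmol of bicarbonate if the original droplet reached 25 mM, so it should dominate. Tris adjusted at room temperature will be about 0.3 units lower at 37 °C, but that affects both groups. The small pH 6 droplet could drift upward over an hour if weakly buffered. Greater drift in forskolin-treated inserts would make their calculated pH too low, so it would tend to shrink the difference.

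My remaining concern is that two points cannot define the dye's sigmoidal response. Assuming a pKa near 6.5 and linear interpolation between pH 6 and 8, I roughly estimate that readings of 7.0 and 7.4 would correspond to 6.7 and 7.0. That matters for the absolute values, but it preserves the direction and most of the gap.

I would conclude that forskolin makes the apical fluid more alkaline than vehicle does, by roughly 0.3–0.4 units. This fits cAMP-stimulated bicarbonate secretion, although reduced proton secretion could contribute, and attributing it to CFTR would need an inhibitor or knockout. I would treat 7.4 and 7.0 as approximate until checked against a multipoint curve at the measurement temperature.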